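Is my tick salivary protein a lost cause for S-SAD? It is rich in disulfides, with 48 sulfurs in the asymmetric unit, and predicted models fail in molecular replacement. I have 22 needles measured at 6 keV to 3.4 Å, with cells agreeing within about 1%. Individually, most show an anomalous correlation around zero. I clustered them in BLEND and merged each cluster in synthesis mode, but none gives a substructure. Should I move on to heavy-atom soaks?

Best answer: You have really tried only one merging program, because BLEND's synthesis mode calls AIMLESS. With Friedel mates differing by around 1%, small scaling errors can erase the signal from every cluster alike. Correlations near zero for individual needles are normal and do not justify discarding them.

Check that the indexing agrees, then feed all 22 unmerged files to phenix.scale_and_merge with the mates kept apart. It applies local scaling in reciprocal space and weights each data set for its anomalous contribution. If sweep sizes differ greatly, set minimum_datafile_fraction to about 0.05, or lower if needed to retain the smallest.

Merge your clusters in Phenix too, and compare them using phenix.anomalous_signal and SHELXC. Use the full set unless a subset clearly wins. An overall half-set anomalous correlation around 0.6 or higher is encouraging, whereas 0.3 may not suffice. Then give SHELXD up to 10,000 trials, cutting where d″/σ drops to 1.3–1.4.

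Experience with this route is narrow and does not cover XSCALE, so judge alternatives on your own data before soaking anything.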